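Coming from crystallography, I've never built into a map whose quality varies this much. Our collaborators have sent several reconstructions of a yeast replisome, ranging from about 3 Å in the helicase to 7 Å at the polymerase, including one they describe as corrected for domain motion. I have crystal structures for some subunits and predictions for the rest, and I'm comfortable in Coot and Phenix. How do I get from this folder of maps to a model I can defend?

Build each region into its best conventional map, at the detail that map supports. First ask for half-maps, masks, unsharpened maps and processing notes, then align everything to the consensus and calculate local resolution. Check the pixel size against a crystal structure, since errors of 1 to 2% happen.

Ask whether the motion correction was learned from both half-sets, because that can put the same noise in both half-maps. A tight mask can hide this, so check the unmasked half-map FSC. If it has a high-resolution bump or plateau that the conventional map's lacks, use the corrected map only to place mobile domains, filtered well short of the onset, and refine the full model against a conventional map with reference restraints. If the curve is clean and the density better, you can refine against the corrected map to its local resolution.

Dock your structures in ChimeraX, trimming low-confidence parts of predictions and splitting at hinges.

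- At 3 to 4 Å, rebuild in Coot, checking register against bulky side chains.
- At 4 to 5 Å, keep strong reference and secondary structure restraints. ISOLDE is helpful here.
- At 5 to 7 Å, fit rigid domains and avoid claims about side chain contacts.

Refine with phenix.real_space_refine, including B factors, then merge the pieces and check interfaces against the consensus. A composite is convenient for final refinement, but validate against its source maps.

Unlike in crystallography, the map won't improve with your model, and there is no routine Rfree. Instead, shake the coordinates by about 0.3 Å, refine against one half-map and compare model-map FSC against both. A clear gap means overfitting. Report MolProbity statistics, per-domain fit, and which map and method produced each region. If the polymerase placement stays ambiguous, request focused classification or seek crosslinking support.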